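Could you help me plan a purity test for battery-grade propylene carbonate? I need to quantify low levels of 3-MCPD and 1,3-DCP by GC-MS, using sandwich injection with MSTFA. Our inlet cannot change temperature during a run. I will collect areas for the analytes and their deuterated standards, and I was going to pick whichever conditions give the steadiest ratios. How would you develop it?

A ratio to a deuterated standard can stay steady while most of the signal disappears, because both compounds are lost together. Choose your conditions by raw area, and begin with inlet temperature. Your analytes respond better near 100 °C than at the conventional 200–250 °C, although findings differ among labs and you should check your own system.

Load 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard, with a 60-second splitless period. Make three injections apiece at 100, 150 and 250 °C.

For a benchmark, heat 20 µL each of standard and MSTFA in a sealed, unpierced vial for 60 minutes at 70 °C. Inject 2 µL alone at each setting. Sandwich area over the best benchmark area is your apparent yield, and you should expect under half. Save the ratios for quantifying samples.

Should only the sandwich gain from cooling, use its best temperature for your weaker analyte. Should both gain, go cooler and review the liner and injection volume. Should the hot inlet tie or win, keep it.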